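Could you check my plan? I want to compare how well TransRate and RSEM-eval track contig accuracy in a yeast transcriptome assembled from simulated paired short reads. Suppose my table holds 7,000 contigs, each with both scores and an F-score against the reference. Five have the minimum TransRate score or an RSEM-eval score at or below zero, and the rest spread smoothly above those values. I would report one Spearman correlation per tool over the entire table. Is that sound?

Yes, go ahead with the correlation over the entire table.

That figure needs a second look when a large group of contigs collects at the bottom of a scorer's range. In assemblies of simulated short reads, such a group can include accurate contigs and can determine which tool appears better. You would then need to show the comparison with and without it. Your table has only five such contigs among 7,000, with no pile just above them. They hold too small a share of the ranks to move either coefficient appreciably.

Use the same rows for both tools and correlate each score with the F-score. To put an uncertainty on the gap, resample contigs with replacement, keeping each contig's three values together. Recalculate the difference between the two correlations each time, and take the middle 95% of those differences as your interval. Mention the count of five in your methods so that readers can see why one analysis suffices.

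If the interval excludes zero, name the tool with the higher correlation as the better tracker of accuracy for this assembly. If it includes zero, report no clear difference.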